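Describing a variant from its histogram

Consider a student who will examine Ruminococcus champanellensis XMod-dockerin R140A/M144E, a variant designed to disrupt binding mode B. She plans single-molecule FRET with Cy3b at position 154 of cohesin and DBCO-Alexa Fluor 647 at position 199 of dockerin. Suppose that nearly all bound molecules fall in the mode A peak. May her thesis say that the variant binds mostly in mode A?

She may. A missing peak misleads when a label suppresses an orientation that the bare protein still adopts. With this dye pair, that happens to a different variant, R191A/L195E, whose mode A disappears from FRET while remaining the majority in dye-free pulling.

The identity of the variant decides the matter. R140A/M144E retains little mode B whether it is observed with these labels or pulled without them, so her description does not rest on the dyes. She should integrate the peaks normally and write that the variant binds mostly in mode A.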